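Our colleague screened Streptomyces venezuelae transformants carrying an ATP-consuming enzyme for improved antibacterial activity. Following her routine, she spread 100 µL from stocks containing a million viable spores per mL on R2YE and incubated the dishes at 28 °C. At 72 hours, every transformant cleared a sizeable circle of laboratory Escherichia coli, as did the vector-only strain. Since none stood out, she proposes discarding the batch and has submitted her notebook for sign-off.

Please keep the transformants, because this screen may have been unable to distinguish them. Each dish received 10⁵ spores, and the sizeable vector-only zones show that production was already on. Such dense growth can induce antibiotics by itself, most likely through nutrient exhaustion, which obscures the contribution of an ATP-consuming enzyme.

The essential correction is to dilute the stocks a hundredfold, so that the same 100 µL delivers 10³ spores. Use 20 mL of R2YE per 9 cm dish with no phosphate supplement. Sample areas of similar coverage at 72 hours and a day either side.

Retain the original inoculum and a tenfold dilution as checks. The density effect has only narrow support, and reports from different groups disagree, so it needs verifying in this strain.

Judge the transformants where all strains grow consistently and the vector-only zones are small. Retest promising ones independently, with dry weights from cellophane cultures to account for extra growth. Discard none until mycelium and agar extracts have been compared on the same LC-MS instrument, since similar zones can hide tenfold differences in individual compounds.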